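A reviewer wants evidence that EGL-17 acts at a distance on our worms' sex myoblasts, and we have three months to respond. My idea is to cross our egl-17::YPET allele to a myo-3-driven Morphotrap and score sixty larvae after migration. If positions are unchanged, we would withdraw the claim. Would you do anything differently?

Yes, change the perturbation. Muscle Morphotrap doesn't visibly capture YPET-tagged EGL-17, and positions stay normal even though dispersal is required, so you would withdraw a correct claim.

Express the receptor, egl-15(5a), from Pmyo-3 as a sink in egl-17::mNeonGreen animals. Expect partial depletion, with about half the myoblasts misplaced. Tethering with egl-17::mNG::nlg-1TM blocks dispersal and disrupts migration in essentially all of them. As its activity control, express tethered ligand in muscles touching otherwise wild-type myoblasts, where it disrupts migration as free ligand does. Send the reviewer those three comparisons.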